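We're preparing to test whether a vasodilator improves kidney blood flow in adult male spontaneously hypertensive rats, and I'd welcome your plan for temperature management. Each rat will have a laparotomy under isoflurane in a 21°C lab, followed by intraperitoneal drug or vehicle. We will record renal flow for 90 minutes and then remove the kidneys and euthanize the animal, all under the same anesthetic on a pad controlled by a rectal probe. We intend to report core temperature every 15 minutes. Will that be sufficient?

Yes, that will be sufficient. Your strain, anesthetic and operation resemble the conditions in which rats can cool by 2–3°C within about an hour, but that fall happens after they wake and move to unwarmed cages. A survival experiment would call for a warm zone in each cage and readings from waking. Yours ends under anesthesia, with the feedback pad working until the kidneys are removed.

Set the controller to 37°C and secure the probe before opening the abdomen. Cover exposed tissue with gauze moistened in warm saline, as you normally would. Once temperature and flow are steady, record a baseline and give the injection. Note core temperature every 15 minutes, and check the probe position and pad contact if it drifts. Keep the rat on the pad through tissue collection.

When you write up, give the measured temperatures for both groups and say that the animals did not recover from anesthesia. Proceed with your existing setup, and compare the change in renal flow between drug and vehicle.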